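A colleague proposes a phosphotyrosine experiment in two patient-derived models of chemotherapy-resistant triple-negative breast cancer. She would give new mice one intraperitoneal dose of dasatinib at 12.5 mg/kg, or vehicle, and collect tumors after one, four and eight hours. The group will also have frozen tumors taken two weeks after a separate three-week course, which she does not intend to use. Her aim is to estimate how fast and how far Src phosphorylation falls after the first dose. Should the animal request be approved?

Passing over late tumors is a mistake when the aim is to see which phosphorylation sites a course of dasatinib lowers. In these models, the drug's targets remain less phosphorylated one to three weeks after three weeks of treatment, so stored tissue can often spare a new cohort. Her question, however, concerns the speed and depth of the response to a first dose. A tumor collected two weeks after repeated dosing cannot supply either number, whatever keeps its phosphorylation low. Sampling within hours is the right design.

She should proceed as follows.

1. Randomize mice with similarly sized tumors to drug or vehicle, allowing three to five tumors per arm at each time in each model.
2. Record the exact injection and excision times, and flash-freeze each tumor immediately.
3. Extract and digest the protein under conditions that block phosphatases. Label the peptides with isobaric tags, keeping treated samples in the same multiplex as their time-matched controls.
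4. Capture phosphotyrosine peptides with antibodies, and purify them further by metal affinity.
5. Adjust for loading using the median of each channel in the unbound fraction from the antibody step.
6. For every site, compute log2(intensity / mean vehicle intensity) within its model and time point. Test drug against vehicle with Benjamini–Hochberg correction.
7. Check that Src family kinases, their substrates and other dasatinib targets decline together, using kinase enrichment on the decreased phosphoproteins.
8. Plot Src Y419 and the substrate sites against time. Convert each mean log2 value, L, to a percentage decrease as 100 × (1 − 2^L), and report the earliest decrease and the largest one observed.

The tumors from the longer course can stay in the freezer for other questions. Approve the request, with collections at one, four and eight hours as proposed.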